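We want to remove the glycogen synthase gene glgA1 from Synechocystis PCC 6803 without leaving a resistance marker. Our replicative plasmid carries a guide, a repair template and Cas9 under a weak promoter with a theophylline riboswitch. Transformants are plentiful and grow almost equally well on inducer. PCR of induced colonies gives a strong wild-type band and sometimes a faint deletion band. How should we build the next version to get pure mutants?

Transformants must survive uninduced Cas9, but pure mutants require clearing roughly twenty wild-type chromosomes. Induced expression equals leak multiplied by fold induction, so weakening the promoter tends to lower both, leaving mixed colonies. You therefore need strong transcription and a high induction ratio. Drive untagged Cas9 with Ptrc, its 5′ UTR, the constant region and riboswitch B. PconII edits poorly, and riboswitch C is weak yet leaky. Induce with 0.25 mM theophylline. Evidence covers few loci, so verify killing and wild-type loss. Include PnrsB driving LVA-tagged MazF to cure the plasmid on nickel.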